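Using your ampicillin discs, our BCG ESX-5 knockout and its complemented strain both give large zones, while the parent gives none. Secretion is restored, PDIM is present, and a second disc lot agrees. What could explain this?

My best bet is that the knockout carries a second change that makes its envelope leaky, which the complemented strain inherited. Normal PDIM excludes only one cause of leakiness. Restored secretion argues against ESX-5 loss itself being responsible, and the second lot largely clears the discs. I would consider these causes, in order:

1. Both strains have a more permeable envelope. ESX-5 is normally essential in BCG, but a leaky outer membrane can make it dispensable, so isolating a knockout favors cells with unrelated envelope defects. How often this happens with normal PDIM in BCG is unknown, so confirm it with the tests below. Knockouts can also be obtained by introducing the porin MspA, which increases ampicillin sensitivity. Check the construction records and PCR for mspA. If it is present, the proper control is the parent carrying the same porin construct.

2. Both have lost beta-lactamase activity. BCG's resistance depends heavily on BlaC, so a defect in the enzyme or its Tat-dependent export could give large zones, though this is less likely if your discs include clavulanic acid, which already inhibits BlaC. If blaC is mutated, supplying an intact copy should restore resistance.

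3. Complementation is incomplete. Enough secretion for a positive blot may not be enough to repair the envelope, particularly if the deletion affects downstream genes. Check their transcripts, and try native-promoter complementation with the affected genes included.

4. The plates differ. Selection antibiotics or thinner, slower lawns can enlarge zones. Use matched log-phase inocula on one batch of agar without selection.

Start with the mspA PCR, and compare ethidium bromide uptake and rifampicin and vancomycin MICs in all three strains. Alongside, run a nitrocefin test, using intact cells and lysates matched for protein. Low lysate activity points to BlaC loss, though export defects can be harder to spot. Normal BlaC activity with faster dye uptake or broader sensitivity points to the envelope.

If that doesn't settle it, sequence all three genomes and look for changes shared by the knockout and complement, including inserted DNA among unmapped reads. An inducible knockdown in the parent provides an independent test. Until then, don't attribute the ampicillin sensitivity to ESX-5. Credit the gene only with phenotypes that complementation reverses, and limit those conclusions to this background, since a leaky envelope may mask uptake defects.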